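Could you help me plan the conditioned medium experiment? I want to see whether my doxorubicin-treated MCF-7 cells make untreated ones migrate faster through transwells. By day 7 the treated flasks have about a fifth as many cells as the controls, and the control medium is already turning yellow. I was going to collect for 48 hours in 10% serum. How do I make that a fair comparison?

I'd collect for 24 hours in serum-free medium, from cultures with similar cell numbers. As planned, the controls would deplete and acidify their medium far more, which could make the treated medium look promigratory, while 10% serum could mask a real effect.

Seed fresh controls two or three days beforehand, aiming to match the treated density and stay below 70% confluence at harvest. Wash both three times with PBS and add equal volumes, about 8 mL per T75. Doxorubicin should have been out for several days by then. If the cells struggle without serum, use 0.5% in both, and extend to 48 hours only if they stay healthy and the medium stays red.

Count each flask at harvest and check viability, ideally above 90%. Spin the medium at 300 g for 5 minutes and then 2,000 g for 10 minutes, and dilute with fresh medium to equal cell equivalents, such as 100,000 cells per mL. Freeze single-use aliquots at minus 80°C. If the treated medium is too dilute, concentrate both with 3 kDa filters and make them up in fresh medium, which also evens out nutrients.

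For migration, starve the responders overnight and seed 50,000 to 100,000 per 8 µm, 24-well insert in serum-free medium. Put 600 µL of conditioned medium below, adjusted to 0.5% serum throughout. Include medium incubated without cells as your baseline and 10% serum as a positive control. To test whether the cells become more motile, rather than simply attracted, pretreat them with conditioned medium for 48 hours and run equal numbers towards the same attractant.

Use duplicate inserts and three independent collections, with a parallel plate of responders to check for growth differences. MCF-7 cells migrate poorly, so coat the underside with 10 µg/mL collagen I or fibronectin and pilot 24 and 48 hours before spending your samples. If hardly any cross even towards serum, switch to a scratch assay.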